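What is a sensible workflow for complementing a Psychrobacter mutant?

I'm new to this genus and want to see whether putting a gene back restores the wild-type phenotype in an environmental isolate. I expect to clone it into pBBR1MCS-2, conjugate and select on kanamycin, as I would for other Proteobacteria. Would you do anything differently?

Check that empty pBBR1MCS-2 establishes in your mutant before you clone anything. Broad host range notwithstanding, it fails in some Psychrobacter, though that's anecdote more than careful measurement. Different labs get different answers, and it works fine in strain D2.

Mate it in beside a shuttle with a native Psychrobacter replicon, such as pPS-BR, if you have one. Look for clear no-donor and no-recipient controls and recoverable plasmid in confirmed recipients. If the ordinary vector works, stick with it. If not, try the shuttle, and keep the antibiotic on.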